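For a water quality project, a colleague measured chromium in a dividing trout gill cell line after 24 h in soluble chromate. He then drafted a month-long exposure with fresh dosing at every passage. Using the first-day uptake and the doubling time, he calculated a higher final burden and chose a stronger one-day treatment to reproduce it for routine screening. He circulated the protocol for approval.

The calculated rise should not set the screening dose. In passaged human A549 cells, chromium can plateau around a third of its one-day level despite renewed dosing and reduced growth, so a match may require a weaker acute treatment. That ratio cannot be assumed for trout cells. He should measure weekly for at least two weeks, until burdens are steady, at fixed density, medium volume and time since feeding. After subtracting background, he should multiply his acute test dose by the chronic-to-acute burden ratio and test doses around it at matching density.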